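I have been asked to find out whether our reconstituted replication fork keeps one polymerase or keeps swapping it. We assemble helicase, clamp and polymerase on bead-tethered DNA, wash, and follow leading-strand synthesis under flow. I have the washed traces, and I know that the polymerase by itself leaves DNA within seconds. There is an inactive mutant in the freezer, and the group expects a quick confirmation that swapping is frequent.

Above all, I need three conditions side by side: no free polymerase, active polymerase and catalytically dead polymerase, the last two at matched concentrations. The mutant must also lack exonuclease activity.

Simply adding the mutant and waiting for shorter runs assumes that it only competes. It could also bind and steady the helicase while the resident enzyme stays put. Nor does that lifetime of seconds settle anything, since a helicase can hold a polymerase for minutes.

My working model for run length is L ≈ v/(k₀(c) + k_ex·c), with fork speed v, dead enzyme concentration c, spontaneous stopping rate k₀ and displacement constant k_ex. If k₀ falls as c rises, runs can get longer.

I will score uninterrupted runs separately from total length. Shorter runs with dead than active enzyme would suggest exchange, while equal lengthening would suggest stabilization. I would check the latter by seeing whether the mutant extends unwinding by the helicase alone. Even without shortening, replacement after spontaneous dissociation remains possible, as does displacement at higher concentrations.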